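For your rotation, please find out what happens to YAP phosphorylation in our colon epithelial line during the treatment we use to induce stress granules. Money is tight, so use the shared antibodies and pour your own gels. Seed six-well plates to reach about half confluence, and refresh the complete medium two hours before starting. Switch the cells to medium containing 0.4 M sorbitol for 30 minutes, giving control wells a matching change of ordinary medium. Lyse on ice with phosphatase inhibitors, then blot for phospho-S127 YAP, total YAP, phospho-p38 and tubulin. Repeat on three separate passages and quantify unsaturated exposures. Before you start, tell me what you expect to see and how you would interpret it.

Adding 0.4 M sorbitol more than doubles the medium's osmolarity, so I am confident phospho-p38 will rise within 30 minutes. Osmotic stress can also activate LATS, so I expect more phospho-S127 relative to total YAP, though I am less certain of that in our line. Total YAP and tubulin should barely change so quickly.

Crowding could raise baseline phosphorylation enough to hide an increase, but half confluence should leave room to see one. Fresh serum tends to lower it, but the earlier refresh and matched medium change treat both groups alike. Cold lysis with inhibitors protects the phosphate, and unsaturated exposures from three passages should show whether a sizeable change is reproducible. If YAP looks unchanged, p38 will tell me whether the cells felt the stress, although it says nothing direct about granules.

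The larger risk is reading more phospho-S127 as proof that YAP is cytoplasmic and inactive. That site works by recruiting 14-3-3, and osmotic stress can also drive NLK to phosphorylate neighbouring S128, which disrupts that binding. YAP could therefore be nuclear even while my band gets stronger. A neighbouring phosphate might also weaken antibody recognition, though I do not know whether ours is affected, so a flat or falling signal would be less conclusive than a rise. These possibilities limit my claims, but they do not justify buying antibodies or adding imaging for a first question about phosphorylation.

I will run the experiment as written and compare the ratio of phospho-S127 to total YAP with its matched control in each passage. If it rises consistently alongside phospho-p38, I will report that our treatment increases S127 phosphorylation at 30 minutes. If only p38 responds, I will report no detectable increase with this antibody. Either result leaves YAP's location and activity open.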